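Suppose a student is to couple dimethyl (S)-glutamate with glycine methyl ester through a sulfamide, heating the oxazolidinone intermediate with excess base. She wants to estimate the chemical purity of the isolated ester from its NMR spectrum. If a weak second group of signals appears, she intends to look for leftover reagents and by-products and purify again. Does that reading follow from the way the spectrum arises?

It does, as counting stereoisomers shows.

In an ordinary achiral solvent, enantiomers give identical NMR spectra, whereas diastereomers can give different ones. A molecule with two stereocentres, inverted at just one, becomes a diastereomer and can contribute a second set of signals at the same mass. That is why extra signals from aspartate–glutamate or glutamate–glutamate sulfamides made by the oxazolidinone route need checking against an epimer reference.

Now count the centres here. Glutamate supplies one. Glycine, with two hydrogens on its α-carbon, supplies none. The only stereoisomers are therefore R and S, and their signals coincide. Whatever fraction might invert, at whatever step, it adds no new line.

It follows that the weak signals cannot be an epimer. They belong to other compounds or to rotamers. Enantiomeric purity is a separate quantity, measured by chiral HPLC if she needs it.

She should proceed as intended: compare the signals with starting materials and solvents, warm the sample to test for rotamers if they persist, and integrate and remove the true impurities. She keeps her route.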